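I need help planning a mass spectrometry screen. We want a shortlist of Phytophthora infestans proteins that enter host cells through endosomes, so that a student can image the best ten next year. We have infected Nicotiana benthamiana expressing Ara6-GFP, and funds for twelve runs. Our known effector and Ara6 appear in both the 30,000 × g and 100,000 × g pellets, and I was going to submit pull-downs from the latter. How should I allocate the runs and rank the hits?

Change the input before booking the instrument. Effectors tend to co-purify with Ara6 mainly from the 30,000 × g pellet, probably because it holds the larger endocytic compartments. Those in the later pellet may occupy other vesicles, even the pathogen's own. No ranking can rescue candidates that never reached the beads.

1. Resuspend the two pellets without detergent and perform separate anti-GFP captures from matched leaf weights.
2. Blot the eluates for your known effector, recording its total signal and its ratio to captured Ara6. Few effectors have been examined this way and no fold advantage is established, so this pilot matters.
3. Unless the pilot disagrees, spend all twelve runs on captures from the slower pellet. Use four independent batches each of infected Ara6-GFP leaves, infected leaves without bait, and uninfected Ara6-GFP leaves.
4. Before submission, confirm the loss of ER, Golgi and chloroplast markers.
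5. Rank secreted pathogen proteins by reproducible enrichment over the no-bait samples, using the uninfected samples to flag false identifications.

Loaded vesicles are rare, so absence from the list will not exclude a candidate.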